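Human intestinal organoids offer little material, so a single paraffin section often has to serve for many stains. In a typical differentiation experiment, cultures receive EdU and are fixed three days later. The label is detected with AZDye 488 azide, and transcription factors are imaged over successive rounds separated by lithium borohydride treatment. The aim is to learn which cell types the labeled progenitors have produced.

Reserve the green channel for EdU from the moment it is clicked. Unlike similar dyes on antibodies, clicked AZDye 488 survives repeated borohydride treatment, making labeled nuclei appear positive for any later green marker. If a transcription factor requires that channel, image it first with a bleachable dye, bleach, confirm the loss of signal, and only then click. Borohydride exposure beforehand does not noticeably weaken the reaction. Because the evidence is qualitative and from mouse paraffin tissue, check organoid sections by imaging after bleaching and before restaining.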